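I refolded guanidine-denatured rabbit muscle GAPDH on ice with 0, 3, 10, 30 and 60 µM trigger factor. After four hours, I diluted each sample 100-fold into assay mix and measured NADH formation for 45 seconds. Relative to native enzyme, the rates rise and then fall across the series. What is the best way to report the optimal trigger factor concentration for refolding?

An optimum taken from those rates could be too low, and it would count nearly folded subunits as failures. GAPDH can approach its native fold on trigger factor but must assemble to become active. Your top sample carries 0.6 µM chaperone into the assay, enough to bind about two thirds of the monomers if Kd is 0.3 µM. Rebinding delays assembly, so early rates miss more at each higher concentration.

Rerun the 60 µM sample first, reading every 10–15 seconds with ample substrate. Allow 30–60 minutes initially, and continue if it is still curving upward. Use that pilot to time the series, keeping enzyme and dilution constant.

Locate the steepest sustained linear segment separately in every trace, including an equal amount of native GAPDH. Subtract the blank slope from each, divide sample by native, and multiply by 100. Report the lag separately as the time where the fitted line meets the starting absorbance.

Choose your optimum from these yields. Some decline may remain at large excess, since delayed assembly is not known to explain all of it.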